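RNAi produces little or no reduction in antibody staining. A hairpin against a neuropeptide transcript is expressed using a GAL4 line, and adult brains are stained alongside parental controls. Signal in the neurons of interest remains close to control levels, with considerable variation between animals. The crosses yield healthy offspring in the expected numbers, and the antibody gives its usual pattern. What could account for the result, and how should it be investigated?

The likeliest explanation is incomplete knockdown, because neuropeptide transcripts are abundant and many hairpins remove too little to deplete the stored peptide. Healthy offspring and a normal staining pattern say little about whether the RNAi worked.

The main possibilities, in order, are these:

- The hairpin or driver is too weak. Raise the crosses at 27 to 29°C, add UAS-Dicer-2 for long hairpins such as the VDRC lines, and try an independent hairpin. Short hairpins generally don't need extra Dicer.
- The driver misses some of the cells, or expresses variably or late. Even a driver made from the peptide's own gene may reproduce only part of its regulation, labeling one region brightly and another rarely. Include UAS-GFP, costain for the peptide, and count how many of the neurons of interest are GFP-positive in the sex being tested. Patchy overlap calls for another driver, whereas late onset calls for aging adults another week or two so that stored peptide can turn over.
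- The staining hides a real reduction. Saturated images and strong amplification compress differences, and peptide levels can vary with feeding and time of day. Match age, sex and collection time, stain groups together, titrate the antibody, and use identical, unsaturated settings. Measure cell bodies and terminals blind in about ten brains per genotype.
- Some animals have the wrong genotype. If the values fall into two groups, check for a missed balancer or nonvirgin mothers.
- The antibody also recognizes a related peptide, which is a particular concern with shared endings such as RFamide. Staining a null mutant settles this.

The quickest informative experiment is to cross the hairpin to both the original driver and a strong pan-neuronal one such as nSyb-GAL4, then stain alongside controls and run qPCR on heads from the pan-neuronal cross. Loss of staining only with the strong driver implicates the original driver. Unchanged transcript implicates the hairpin, while reduced transcript with unchanged staining points to stored peptide or detection. For the original driver, use fluorescent in situ hybridization, since other expressing cells can mask knockdown in whole heads.

If two hairpins fail, move to cell-specific CRISPR or a null mutant. Until knockdown is demonstrated, a lack of phenotype in these flies is uninformative.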